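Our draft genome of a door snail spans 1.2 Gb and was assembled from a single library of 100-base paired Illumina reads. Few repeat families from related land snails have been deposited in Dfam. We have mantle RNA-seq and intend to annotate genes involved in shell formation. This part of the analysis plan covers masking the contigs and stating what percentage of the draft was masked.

Satellite arrays can slip past RepeatModeler and RepeatMasker in bulk when an assembly preserves them, as long-read assemblies often do. That calls for running Tandem Repeats Finder after hardmasking interspersed elements, then adding its hits to the total and softmask. Our contigs come from 100-base reads, so long arrays will have collapsed or dropped out. We will run RepeatModeler and RepeatMasker as usual, softmask their hits, and report masked bases over draft length. This figure describes the assembly alone, and its class breakdown remains specific to our pipeline.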